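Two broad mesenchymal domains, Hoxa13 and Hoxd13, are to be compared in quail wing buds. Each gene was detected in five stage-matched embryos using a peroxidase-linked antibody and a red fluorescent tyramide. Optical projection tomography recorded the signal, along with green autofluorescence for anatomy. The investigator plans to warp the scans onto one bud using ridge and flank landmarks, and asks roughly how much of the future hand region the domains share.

The label here is fluorescent, so these buds contain no dark precipitate. The consequences follow from how a map is made.

Each scan supplies an anatomy image and a signal image in the same coordinates. Landmarks chosen in the anatomy determine the warp, and the signal inherits that warp. The mapped expression is therefore only as well placed as the landmarks.

When dense chromogenic stain blocks the autofluorescence of a thin landmark epithelium, that guide is lost, and epithelial signal maps into underlying tissue as false overlap. Nothing in these specimens obscures the ridge, so that error has no source. Finite resolution still blurs boundaries, but the question concerns territories far wider than an epithelium.

The planned analysis is thus appropriate. Mark the ridge, the flank junction and proportional positions along the axes. Fit a thin-plate spline, check the anatomy against the reference and transform the signal identically. Take the voxelwise median for each gene, outline both domains and divide their shared volume within the hand region by that region's volume. A broad intersection can be read as shared territory.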